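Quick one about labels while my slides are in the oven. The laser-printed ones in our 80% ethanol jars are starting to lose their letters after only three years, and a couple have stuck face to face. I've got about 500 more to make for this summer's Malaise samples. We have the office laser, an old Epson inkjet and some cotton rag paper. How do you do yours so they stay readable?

I'd use the Epson and the rag paper, provided it takes pigment ink. Laser toner is plastic fused onto the surface, and it can soften and lift in ethanol, especially with fats or ethyl acetate present, which explains both the lost letters and the sticking. Pigment lodges in the fibres, whereas dye inks run.

1. Check the cartridge. DURABrite and UltraChrome are pigment inks, while Claria is generally dye, as are many refills.
2. Print a trial sheet on uncoated rag paper, ideally 120 to 200 gsm, in a 5 or 6 point sans serif. Use high quality, black only and the plain paper setting, since photo modes can mix in coloured inks.
3. Let it dry for at least 24 hours. Soak a few labels in 80% ethanol for a week, with a laser label for comparison, then rub them and scrape gently with forceps. Dye usually shows itself within hours.
4. If they pass, print all 500, dry them the same way and rinse them in spare ethanol to remove loose pigment.
5. Put each inside its jar, facing outwards, with the sample code in pencil on the back. A short test can't prove permanence, and the code ties the jar to your records whatever happens.

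If the Epson fails, borrow a pigment printer, or use pencil or a well-dried Pigma Micron for short labels giving code, site and dates. For this many labels every year, a thermal transfer printer with resin ribbon and polyester stock made for wet collections is worth buying.

Relabel the old jars soon, starting with the worst. Photograph each label through the glass before disturbing it, ease stuck pairs apart in a dish of ethanol, and keep the originals in small vials inside their jars.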